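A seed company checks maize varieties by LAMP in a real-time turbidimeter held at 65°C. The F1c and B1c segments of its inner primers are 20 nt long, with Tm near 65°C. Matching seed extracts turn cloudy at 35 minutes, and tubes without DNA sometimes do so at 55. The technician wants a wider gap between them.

LAMP stems fold within one strand, whatever the readout, which probably explains why they tolerate low calculated Tm values.

**1. What does matching stem Tm to 65°C overlook?**

Much shorter stems often amplify sooner or give less background.

**2. What should she change?**

She should trim F1c and B1c together from their 5′ ends, making four pairs spanning 17 to 12 nt (about 57-40°C).

**3. Which pair wins?**

The fastest among those with the clearest replicate blanks at 90 minutes wins. Evidence is limited, so she should confirm it with about 20 negatives and target dilutions in seed extract.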